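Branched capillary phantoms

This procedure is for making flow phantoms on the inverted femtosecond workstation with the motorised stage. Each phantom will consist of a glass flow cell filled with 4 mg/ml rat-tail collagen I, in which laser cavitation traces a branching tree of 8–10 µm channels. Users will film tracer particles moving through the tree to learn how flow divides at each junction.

1. Fill the flow cell and gel the collagen thermally one day ahead of the workstation slot. Branches traced in newly set gel close with the collapse of their bubbles, leaving nothing to perfuse.
2. Top up the ports with buffer and cap them, so that the gel stays hydrated overnight.
3. Mark the gelation time on the holder, so that the operator can tell when 24 hours have passed.
4. Trace the tree once that time is up, because channels made at this age keep their lumens.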